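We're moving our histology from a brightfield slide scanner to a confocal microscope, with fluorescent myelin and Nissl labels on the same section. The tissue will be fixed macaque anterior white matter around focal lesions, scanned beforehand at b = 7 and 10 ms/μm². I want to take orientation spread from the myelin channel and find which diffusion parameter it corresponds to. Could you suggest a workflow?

Quantify both channels. Myelin orientation spread is correlated with other features of the tissue, and sharper optics won't separate their effects. In this tissue at your b-values, regressing on myelin dispersion alone is known to give a confident verdict of extra-axonal signal replacing intra-axonal signal. Accounting for the other stain metrics gives fibre dispersion.

Start by registering the mosaics to the MRI and computing a density and a dispersion per channel per voxel. Put all four into one regression for each shell's spherical mean, and likewise for its anisotropy. Take the myelin dispersion slopes forward to model matching. Resist using the Nissl ones, which favour the swap even then.

Because your labels are new, run the myelin-dispersion-only fit on the same voxels too. A change of winner tells you the metrics share variance, though it won't tell you which one matters.

Finally, look at the slopes beside the winning prediction, however high its probability. Pure dispersion should leave the spherical mean flat. Mark a poor match as unexplained, and report the joint winner when it fits.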